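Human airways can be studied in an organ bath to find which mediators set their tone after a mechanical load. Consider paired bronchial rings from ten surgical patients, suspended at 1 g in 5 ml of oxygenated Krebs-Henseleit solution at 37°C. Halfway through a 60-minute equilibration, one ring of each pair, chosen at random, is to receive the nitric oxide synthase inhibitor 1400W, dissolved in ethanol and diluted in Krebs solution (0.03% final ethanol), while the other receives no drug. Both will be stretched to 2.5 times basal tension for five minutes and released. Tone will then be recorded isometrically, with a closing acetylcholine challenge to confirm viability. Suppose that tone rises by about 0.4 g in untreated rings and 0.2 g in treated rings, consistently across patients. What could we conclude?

Let's start with the transducer, which reports force at fixed length, whether from active muscle or passive tissue. Passive tissue tends to slacken after a stretch, so a sustained rise points to contraction. Both rings come from the same patient and get the same stretch, so we need to explain a 0.2 g difference that follows the treatment.

The treated ring receives ethanol as well as 1400W, and ethanol can relax airway muscle. Could the solvent alone halve the response? We have 0.03% by volume, which is 1.5 microlitres in the bath, or roughly 5 mM. Substantial direct effects on smooth muscle generally take tens to hundreds of millimolar. The ethanol also goes in half an hour before the stretch, so any small shift in resting tone should be largely absorbed into the baseline. If 1400W did nothing, we would expect both rings to rise by close to 0.4 g. Matching the vehicle would be tidy, but its absence leaves no likely explanation for so large a gap.

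We should also ask whether the drug hides part of the rise by lifting the starting tone, since nitric oxide usually relaxes airways. That would require the treated rings to have contracted appreciably before the stretch or to be near their ceiling. A few tenths of a gram is modest for a viable bronchial ring, and our baseline traces and acetylcholine responses would reveal either problem.

So we can conclude that 1400W roughly halves the rise in tone after stretch, and that ethanol is very unlikely to be responsible. At a concentration selective for inducible nitric oxide synthase, this supports a contribution from that enzyme. It does not show that nitric oxide contracts the muscle directly, or identify what produces the remaining 0.2 g.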